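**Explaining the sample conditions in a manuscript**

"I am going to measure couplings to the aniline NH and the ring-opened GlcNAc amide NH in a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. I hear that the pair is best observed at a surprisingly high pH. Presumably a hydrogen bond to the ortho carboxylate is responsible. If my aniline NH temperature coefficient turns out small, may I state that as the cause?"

No. The effect itself is firm: at 5 °C, this compound gives its best restraints for the two protons at pH 9.4, where an amide would normally be written off. The cause is unproven. A coefficient of small magnitude suggests a hydrogen bond, but neither proves one nor shows that it sets the optimum.

Your measurement needs no mechanism. Collect the couplings at pH 9.4 and 5 °C, and confirm matching nonexchangeable shifts before adding pH 6 restraints. In the manuscript, call the hydrogen bond a possibility and present the pH as an empirical choice.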